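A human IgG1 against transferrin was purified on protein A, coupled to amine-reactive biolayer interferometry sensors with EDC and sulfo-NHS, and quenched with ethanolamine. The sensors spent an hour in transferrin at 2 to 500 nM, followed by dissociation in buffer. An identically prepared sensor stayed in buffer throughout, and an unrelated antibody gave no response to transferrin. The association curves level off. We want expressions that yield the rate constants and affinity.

Each raw trace is the sum of the antibody layer's signal A(t), bound antigen R(t) and instrumental drift d(t). The reference contains only its own antibody signal and drift, so the difference is

S(t) = R(t) + A(t) − Aref(t).

Subtraction isolates binding when the two antibody terms change together. That can fail with capture on protein A or Fc receptors, because some antibodies leave those surfaces faster after binding antigen. A plateau can then be binding offset by a loss the reference never sees.

Here, protein A was used only for purification. The antibody is attached to the sensor by amide bonds, so there is no capture interaction for antigen to loosen. The antibody terms cancel after baseline alignment, leaving S(t) = R(t). No release test or loss term is needed.

For independent, equivalent sites with total capacity Rmax, antigen at concentration C fills empty sites and leaves occupied ones:

dR/dt = kon·C(Rmax − R) − koff·R.

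Integrating from R = 0 gives

R(t) = Req[1 − exp(−kobs·t)],

where kobs = kon·C + koff. Setting the derivative to zero gives Req = Rmax·C/(C + KD), with KD = koff/kon. During dissociation C is zero, so the response decays from its starting value R0 as R0·exp(−koff·t), with time counted from the transfer.

The analysis follows directly.

1. Align every trace to its baseline just before association.
2. Subtract the buffer reference.
3. Fit association and dissociation across all concentrations with shared kon and koff.
4. Check that residuals show no systematic pattern and that kobs rises linearly with C.
5. Calculate KD from the rates, and compare it with a fit of Req against C using curves that have reached equilibrium.

If these routine checks hold, report the constants with their uncertainties.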